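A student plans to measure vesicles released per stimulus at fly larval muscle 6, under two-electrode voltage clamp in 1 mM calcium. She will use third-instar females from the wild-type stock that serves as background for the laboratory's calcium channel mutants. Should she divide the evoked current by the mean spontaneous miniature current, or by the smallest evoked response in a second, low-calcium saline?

Nonlinear summation of large potentials is the usual worry, but the clamp holds the driving force constant.

The first method takes each spontaneous event for one unit. Whenever units can arrive bundled, that assumption exaggerates their size and understates their number. At terminals with gain-of-function calcium channels, minis are inflated, probably by vesicles fusing together, and remain so after tetrodotoxin or calcium removal. Those animals require the first evoked peak, with calcium lowered for each genotype until most stimuli fail.

That problem needs an abnormally excitable terminal, however, and these larvae are wild type. Their minis are the textbook measure of one vesicle, so a second saline would only lengthen the experiment.

She should take the first route. In each muscle, she records about 100 minis and 20 well-spaced evoked currents at the same holding potential, then divides the mean evoked amplitude by the mean mini amplitude.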